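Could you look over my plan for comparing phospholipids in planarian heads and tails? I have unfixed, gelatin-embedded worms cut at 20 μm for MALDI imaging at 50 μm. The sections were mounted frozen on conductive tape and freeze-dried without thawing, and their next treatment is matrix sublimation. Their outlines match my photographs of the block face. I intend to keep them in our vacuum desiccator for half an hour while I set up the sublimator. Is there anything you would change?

Your desiccator is fine, so go ahead as planned.

Planarian sections can crack when they are rinsed and the liquid then evaporates, probably because menisci pull on the pore walls. That is when it pays to take them directly from isopropanol into supercritical CO₂ drying. Your sections lost their water as ice and receive no rinse, so there is no pore liquid to form a meniscus in the desiccator. Putting them through isopropanol and CO₂ could also extract the lipids you want to measure.

Carry the slides in a closed, dry container, and let any cold ones reach room temperature before opening it so that moisture does not condense on them. Take an optical scan for registration, then sublime your usual lipid matrix, weighing the slides to check for consistent coverage. Calibrate over the phospholipid mass range and acquire heads and tails in random order. Include some bare gelatin and tape to identify background peaks. When you compare the regions, pair them within each worm and count worms as your replicates.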